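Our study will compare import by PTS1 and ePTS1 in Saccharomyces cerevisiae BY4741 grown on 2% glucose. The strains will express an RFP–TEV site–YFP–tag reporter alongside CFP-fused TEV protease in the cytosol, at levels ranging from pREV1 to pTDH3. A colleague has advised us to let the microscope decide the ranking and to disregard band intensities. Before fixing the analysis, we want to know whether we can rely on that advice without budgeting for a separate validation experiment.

Yes, the advice can be followed without further validation for these tags, this reporter and these conditions. Anti-RFP blots of lysate fail to separate the pair across protease levels, whereas at high protease ePTS1 gives about tenfold greater peroxisomal enrichment of RFP. Pex5p binding, VioE sequestration and growth arrest through sequestration of essential proteins all support that order. Why the blot misses the difference is unsettled, but the ranking does not depend on the answer.

We will dilute overnight cultures 50-fold into synthetic complete glucose medium without uracil, grow them for six hours at 30 °C, and collect live confocal images at 100×, including a no-protease control. The primary outcome will be B, the mean RFP intensity in peroxisomes over that in the cytosol, compared between the pTDH3 strains.

As a secondary outcome, we will approximate the fraction imported before cleavage as f = Bv/(Bv + 1 − v), assuming a peroxisomal volume share of v = 0.0085. The tag with the larger B will be reported as the more effective importer.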